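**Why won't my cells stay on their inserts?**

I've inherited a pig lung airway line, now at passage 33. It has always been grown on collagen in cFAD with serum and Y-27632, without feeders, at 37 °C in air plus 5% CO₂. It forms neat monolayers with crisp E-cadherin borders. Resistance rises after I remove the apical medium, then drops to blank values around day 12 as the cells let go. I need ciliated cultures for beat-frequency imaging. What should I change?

**Best answer:** Most people would first adjust the inserts, perhaps by recoating them, adding inhibitor or lowering oxygen after air-lift. That is unlikely to help, because your trouble probably began in the flasks. Around 30 passages at 21% O₂ leaves these cells looking normal, E-cadherin included, but rarely able to survive differentiation.

Rederive the line and **expand it at 2% O₂ from the day of isolation**, with 5% CO₂, balance nitrogen and your present medium containing 10 µM Y-27632. An earlier vial is a gamble, since the passage where the defect starts is unknown.

Put 200,000 cells/cm² on the membranes, give them two to four days to close, and switch to basal feeding with differentiation medium. From then on, use ambient oxygen and continue Y-27632, or holes are likely.

This advice rests on few replicates, so run a three-week pilot at your working passage, with and without inhibitor. Check that resistance lasts beyond day 14, and stain for cilia before booking the microscope. Expect fewer than early passages produce.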